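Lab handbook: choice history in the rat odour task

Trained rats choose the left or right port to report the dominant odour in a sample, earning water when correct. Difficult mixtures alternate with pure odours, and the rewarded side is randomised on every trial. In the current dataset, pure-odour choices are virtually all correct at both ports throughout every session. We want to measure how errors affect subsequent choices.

We normally pool all trials, which can turn switching into apparent repetition when rats spend spells ignoring odours and favouring one port. Such spells would spoil about half their pure-odour trials. These rats miss almost none, so pool as usual.

1. Regress each rat's choices logistically on stimulus, session bias and seven lags of signed rewarded and unrewarded choices, to separate history from sensory evidence.
2. Read negative error weights as switching, because they oppose the failed choice.
3. Report intervals across rats and error counts, since scarce errors limit precision.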